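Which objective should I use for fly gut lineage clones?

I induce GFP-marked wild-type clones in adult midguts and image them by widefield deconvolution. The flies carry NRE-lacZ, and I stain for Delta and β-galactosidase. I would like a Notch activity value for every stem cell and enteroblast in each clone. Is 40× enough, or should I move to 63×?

Changing the reporter matters most. At either magnification, NRE-lacZ, also called Su(H)GBE-lacZ, misses the stem cells' weak Notch activity. Rebuild your stock with E(spl)mβ-lacZ, which usually gives dim stem cells and much brighter enteroblasts.

Tell the two apart by Delta, since both now express lacZ. Record each cell's mean intensity minus the median of equivalent reporter-free cells, without a positivity cutoff. These values are not a proven linear measure of activity. In separate reporter flies, verify that inducing Notch RNAi in adults erases the dim staining of Delta-positive cells.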